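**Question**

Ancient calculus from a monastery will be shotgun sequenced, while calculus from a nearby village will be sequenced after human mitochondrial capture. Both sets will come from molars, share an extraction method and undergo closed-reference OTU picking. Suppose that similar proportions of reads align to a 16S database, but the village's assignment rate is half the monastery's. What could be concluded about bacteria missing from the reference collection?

**Model answer**

The groups differ in handling as well as origin, and the outcome is the fraction of data that software accepts. Such a fraction can respond to preparation as readily as to biology. Agreement at a permissive first screen does not show that two datasets will fare equally at a demanding second one.

Here only the village libraries are captured, alignment is the first screen, and OTU picking is the second. If capture lowers assignment, the villagers would wrongly appear to have carried more uncatalogued bacteria.

There is a specific reason to suspect this. In calculus, whole human genome capture can cut assignment by about half while the 16S share stays steady, human DNA remains under 1% and human fragments get longer. Phylum proportions among the assigned reads remain similar. The cause is unknown, and whether mitochondrial capture does likewise has not been tested.

Nothing can therefore be concluded yet about novel bacteria. Several village libraries should be sequenced both with and without capture, then analysed through one pipeline. If capture explains the gap, their uncaptured assignment rates should approach the monastery's. Any comparison of the communities should use equal numbers of assigned reads, with the paired libraries serving to validate phyla, finer ranks and diversity separately before the two kinds of data are pooled.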